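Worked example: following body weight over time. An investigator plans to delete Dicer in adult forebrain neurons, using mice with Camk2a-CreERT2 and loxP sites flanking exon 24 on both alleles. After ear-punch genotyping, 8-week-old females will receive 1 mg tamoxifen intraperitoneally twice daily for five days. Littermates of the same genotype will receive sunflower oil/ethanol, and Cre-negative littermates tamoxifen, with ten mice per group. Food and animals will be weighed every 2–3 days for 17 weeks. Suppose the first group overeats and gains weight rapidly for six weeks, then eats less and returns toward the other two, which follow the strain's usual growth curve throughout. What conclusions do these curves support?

CreERT2 is held in the cytoplasm until tamoxifen metabolites bind it and allow it into the nucleus. The Camk2a promoter directs it mainly to forebrain neurons, where excision of the floxed exon permanently inactivates Dicer and mature microRNAs subsequently decline. The oil group controls for genotype and injections, while the Cre-negative group controls for tamoxifen itself.

CreERT2 can recombine at a low rate without tamoxifen, so could the oil controls be partly deleted? To distort this comparison, the leak would have to affect enough neurons to alter feeding or weight. Those mice would then separate from the Cre-negative animals, which cannot delete Dicer at all. Instead, both groups follow the normal growth curve for 17 weeks. Any leak is therefore too small to matter for this readout, and it could not explain a gain confined to the induced group.

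The curves support the conclusion that inducing Dicer deletion in adult Camk2a-expressing neurons causes transient overeating and weight gain in female mice. Neither tamoxifen alone nor the uninduced genotype produces the effect. Food intake rises and falls with the weight change, consistent with overeating driving the gain and reduced intake contributing to its reversal after about six weeks. Because excision is permanent, the recovery does not mean that the gene was restored in those cells. Identifying the responsible neurons and the mechanism of recovery would be the next stage of the work.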